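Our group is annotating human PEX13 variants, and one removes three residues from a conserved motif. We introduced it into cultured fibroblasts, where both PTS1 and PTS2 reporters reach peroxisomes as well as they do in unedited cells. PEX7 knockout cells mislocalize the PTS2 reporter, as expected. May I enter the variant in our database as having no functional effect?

For now, record that import appears normal at native PEX7 abundance and that an effect remains possible. Your cells may hold enough reserve carrier to conceal a fault. Use graded knockdown to find a low PEX7 level that unedited cells tolerate, since the limited yeast evidence cannot supply a human dose. Bring the variant line to that same measured level and compare both reporters again. Losing PTS2 import alone would expose a conditional defect. Before finalizing the entry, compare organelle-associated with total PEX7 without knockdown, as enrichment in variant cells would suggest retention.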